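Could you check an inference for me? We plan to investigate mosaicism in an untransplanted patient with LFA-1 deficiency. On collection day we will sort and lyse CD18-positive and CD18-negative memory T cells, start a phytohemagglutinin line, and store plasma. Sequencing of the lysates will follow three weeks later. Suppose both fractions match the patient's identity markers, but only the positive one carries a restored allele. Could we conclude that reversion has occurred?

Seeing rare cells and a cell line in one plan makes me ask when the measured material is taken. Growth can erase a minority that divides less than its neighbours, and revertant memory cells in this disease can fail to proliferate while deficient cells take over the flask.

That distortion requires culture before sampling. Your DNA comes from cells lysed on collection day, so nothing that happens in the line over the next three weeks can affect it. Direct sequencing of freshly sorted fractions is the appropriate test.

Yes, a restored allele in the patient's own CD18-positive cells would establish reversion. Run the sequencing as planned, compare both fractions at the inherited mutation, and report the result as somatic mosaicism.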